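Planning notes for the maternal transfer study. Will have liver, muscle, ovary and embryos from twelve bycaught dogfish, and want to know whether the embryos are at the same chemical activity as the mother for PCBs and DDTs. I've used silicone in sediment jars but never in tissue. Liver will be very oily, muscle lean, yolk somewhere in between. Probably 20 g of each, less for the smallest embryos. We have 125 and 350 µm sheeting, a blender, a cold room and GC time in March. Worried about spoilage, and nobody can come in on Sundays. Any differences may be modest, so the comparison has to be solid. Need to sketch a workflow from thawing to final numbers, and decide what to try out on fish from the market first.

I'll compare concentrations in equilibrated silicone directly: the embryo/mother ratio is the activity ratio, with no lipid normalisation needed.

1. Thaw cold and blend, pooling small embryos within litters.
2. Embed precleaned, weighed pieces of both thicknesses in duplicate, at 4 °C throughout. Keep depletion below 5%, roughly 50 mg total silicone per 20 g of lean muscle.
3. Allow provisionally two days for liver and seven to ten for the rest, relocating several times daily except Sundays.
4. Wipe, dry, reweigh on a microbalance, extract twice in ethyl acetate with labelled standards, clean up and run families together with blanks.
5. Correct each piece for absorbed fat, dividing its concentration by 1 + Kf (K is the lipid/silicone partition coefficient, f its own fractional weight gain). Uptake may differ between tissues regardless of lipid content, mimicking a modest activity difference. Confirm thicknesses agree, and calculate ratios with confidence intervals across mothers.

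On market fish, I'll test equilibration time, detection limits, precision, weight gain by tissue and spoilage, including a Sunday gap. If muscle lags or spoils, liver becomes my maternal reference.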